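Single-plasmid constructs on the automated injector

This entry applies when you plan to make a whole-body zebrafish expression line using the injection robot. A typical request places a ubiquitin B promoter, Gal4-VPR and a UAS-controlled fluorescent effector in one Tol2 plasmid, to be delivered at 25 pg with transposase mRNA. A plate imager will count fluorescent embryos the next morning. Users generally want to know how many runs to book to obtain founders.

Next-morning counts arise when injected cells make the activator and it switches on the reporter. They record early activity, well before survival is settled. With Tol2 and the ubiquitin B promoter, expressed Gal4-VPR protein kills essentially all embryos by day five, from as little as 15 pg of plasmid. A robot delivers the same construct as a hand-held needle, so additional runs will not solve this.

1. Replace Gal4-VPR with QF-VPR before booking. This matters more than any machine setting. Changing the DNA-binding domain preserves similar early activation and lets most embryos live.

2. Replace UAS with QUAS in the effector cassette, because QF needs its own binding sites.

3. Calibrate delivery to about 15 to 25 pg of plasmid and 25 pg of transposase mRNA. Oversized drops matter, since QF-VPR has some toxicity at very high doses.

4. Include transposase in the trial plate. Without it, even the Gal4-VPR plasmid leaves embryos looking normal, so that test gives false reassurance.

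5. Image daily through day five, recording health as well as signal. Size later runs from the number of healthy, fluorescent larvae at the end.

6. Reserve generous nursery space. Ubiquitous QF-VPR gives founders, but they do not come easily.

7. Measure brightness and the effector's action in every recovered line. A viable line can be too weak for its job, possibly through selection for few copies, its insertion site or the strength of the promoter.

8. If the lines are weak, first try an inducible or tissue-specific promoter for QF-VPR. Both heat-shock and heart-specific lines are active enough to support CasRx knockdown, and heat shock is the one to try for a whole-body application.

Return the Gal4-VPR request for recloning, and book the robot once the QF-VPR version is ready.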